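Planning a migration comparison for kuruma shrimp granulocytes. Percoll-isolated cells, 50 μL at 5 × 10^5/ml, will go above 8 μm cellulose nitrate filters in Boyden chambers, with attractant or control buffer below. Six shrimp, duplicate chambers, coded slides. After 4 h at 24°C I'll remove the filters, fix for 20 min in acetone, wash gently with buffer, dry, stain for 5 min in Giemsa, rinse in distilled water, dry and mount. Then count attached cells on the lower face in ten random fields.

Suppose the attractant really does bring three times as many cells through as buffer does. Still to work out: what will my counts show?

The filters are cellulose nitrate, and acetone dissolves it. Could the fixative merely alter how many cells stay attached? A modest proportional loss would affect both groups and preserve the ratio, but here the support itself goes. Within 20 minutes the filters will have turned to gel or dissolved, leaving no lower face to score. I will get no usable counts from either group, despite the real threefold effect.

Fix instead in buffered formaldehyde or glutaraldehyde at seawater osmolarity, then rinse and stain. Avoid methanol too, since it also attacks nitrocellulose. Take a spare filter through staining and mounting before bleeding any shrimp. With intact filters, attractant counts should be roughly three times control.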